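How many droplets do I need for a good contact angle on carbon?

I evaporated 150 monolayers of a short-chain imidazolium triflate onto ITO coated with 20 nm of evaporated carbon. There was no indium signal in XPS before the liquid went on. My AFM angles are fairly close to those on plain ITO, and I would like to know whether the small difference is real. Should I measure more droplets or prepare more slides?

Most people would add replicates first, but those could all share one bias. This liquid can displace thin carbon by around 100 monolayers, so your droplets may be on ITO despite the earlier spectrum.

Image between them by SEM at 20,000–100,000×, looking for ITO grains and retracted carbon, then check for AFM steps around 20 nm. Another indium-free spectrum would be inconclusive because liquid masks the signal. Repeat at 25, 50, and 100 monolayers with separate bare controls, and compare only at a dose that leaves the coating whole, keeping clear of its edges.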